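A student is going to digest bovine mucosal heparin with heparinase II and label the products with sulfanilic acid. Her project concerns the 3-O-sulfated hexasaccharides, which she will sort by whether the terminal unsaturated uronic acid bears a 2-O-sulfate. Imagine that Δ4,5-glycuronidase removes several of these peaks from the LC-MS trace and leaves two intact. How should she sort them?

**When does survival of this treatment mislead?**
It misleads with 3-O-sulfated tetrasaccharides in tagged bovine mucosal digests, which commonly stay intact even without a terminal 2-O-sulfate. Those need Δ4,5 2-O-sulfatase for assignment.

**Do her peaks belong to that group?**
No, they are hexasaccharides. The frequent unexpected resistance does not extend to tagged fragments of that size, and the disappearing peaks show that her enzyme is active.

**What should she record?**
She should read the result in the ordinary way, recording the cleaved hexasaccharides as having a free 2-OH and the two survivors as 2-O-sulfated.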